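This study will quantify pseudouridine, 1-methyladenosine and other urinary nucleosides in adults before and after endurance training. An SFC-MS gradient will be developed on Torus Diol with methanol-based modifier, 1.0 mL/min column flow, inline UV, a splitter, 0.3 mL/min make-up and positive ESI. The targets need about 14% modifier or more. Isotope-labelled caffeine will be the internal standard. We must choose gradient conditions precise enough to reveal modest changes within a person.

The gradient will open at about 10% modifier. The customary 2% opening retains caffeine reproducibly but gives it an MS area relative standard deviation (RSD) of about 15% on this system, even with make-up. The suspected cause is an unsteady spray while CO2 dominates the flow. Such scatter would pass into every nucleoside ratio.

The higher opening's gain in precision without loss of separation has not been formally demonstrated, and urine may behave differently from standards. We will therefore inject a spiked pooled extract six times at 2% and six times at 10%, with spikes large enough to see by UV. Area RSDs (100 × standard deviation / mean) will be compared in both detectors for the standard and pseudouridine. Scatter limited to the standard's MS signal will direct attention to the MS end.

Scatter in UV, or no improvement, will prompt review of diluent, injection volume, points per peak and integration. A 2% opening that proves precise may be retained. If 10% lowers the scatter and the earliest nucleosides stay resolved, it will go forward to validation.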